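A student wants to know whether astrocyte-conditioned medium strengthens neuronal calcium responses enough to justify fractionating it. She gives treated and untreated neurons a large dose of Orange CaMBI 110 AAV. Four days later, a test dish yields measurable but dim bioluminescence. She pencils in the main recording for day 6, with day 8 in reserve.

**How could her dates hide an effect?**

Overexpressed sensor forms puncta, sometimes extensively by day 5. Affected neurons fluoresce but barely luminesce and cannot report stimulation, flattening both groups.

**What should she do today?**

She should examine fluorescence closely and record now if it is diffuse and potassium raises a sister dish's luminescence. She should reject punctate cells before analysis and report their share.

**When is waiting reasonable?**

Only faint, diffuse cells merit another day. The window is loosely established, so daily puncta counts should decide, with newly transduced cultures in reserve.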